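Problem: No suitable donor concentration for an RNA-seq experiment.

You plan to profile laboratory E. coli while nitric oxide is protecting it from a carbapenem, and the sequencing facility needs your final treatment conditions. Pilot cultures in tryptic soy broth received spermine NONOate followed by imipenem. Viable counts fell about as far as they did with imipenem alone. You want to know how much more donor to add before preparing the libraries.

Keep the present concentration and try it in minimal glucose medium first. NO inhibits terminal oxidases, but in rich broth fermentation or other electron acceptors appear to sustain the proton motive force on which killing depends. A dose that does little there may save most cells in minimal medium. Escalating could leave you sequencing NO injury, and bactericidal levels can even enhance the drug's action.

1. Grow cells in your broth and in minimal salts plus 0.4% glucose. Treat each in its own medium, matching density, aeration and doses. Use exponential cultures, since stationary cells may hardly die.

2. Set up untreated, donor, drug and donor-plus-drug flasks. Add two with the uncoupler CCCP at about 50 µM, one alone and one with drug, as your positive control.

3. Plate before and after treatment. Calculate S = final CFU / initial CFU, then protection = log10(S with donor and drug / S with drug). Require good killing by the drug in both media. Reduce donor or CCCP if either is lethal alone.

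4. About 15 minutes into NO exposure, assay cells with 1 µM DiSC3(5). Supply amino acids in the buffer for broth cells and glucose for the others. Fluorescence rises with depolarization. Judge each shift against that medium's untreated and depolarized references, because a partial shift may bring little protection.

5. If NO depolarizes and protects more in minimal medium, collect your RNA there and name the medium in your conclusions. If only CCCP protects, investigate dose, donor decay and NO detoxification. If killing persists through strong, lasting depolarization, reconsider the mechanism before sequencing.

Support for the medium effect is limited to lightly replicated imipenem work in E. coli and Salmonella. Slower growth and unequal NO exposure remain possible contributors, so replicate your pilot and take growth readings.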